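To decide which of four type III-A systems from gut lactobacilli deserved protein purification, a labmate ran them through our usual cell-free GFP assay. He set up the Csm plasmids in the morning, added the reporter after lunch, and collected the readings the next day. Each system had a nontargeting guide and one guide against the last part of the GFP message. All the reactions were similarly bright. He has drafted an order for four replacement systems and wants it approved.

The reporter went in hours after the Csm plasmids. That delay helps Cascade, but it can erase repression by a functional Csm complex, so this plate cannot tell him which systems to discard. His target position adds a second doubt, because an active complex may fail at a late site. He should hold the order and rescreen as follows.

1. Change the schedule first, so that every plasmid enters at time zero. He can try this with his existing constructs.
2. Build several guides per system against the early part of the GFP transcript. Reject sites whose flanks pair with the crRNA's repeat-derived tag, since these anti-tags prevent Cas10 activation. Keep the nontargeting guide and add one against the template strand.
3. Assemble 12 µL reactions with 1 nM plasmid carrying Csm, Cas6 and the array, plus 0.5 nM reporter. Inducible T7 constructs also need 0.2 nM polymerase plasmid and 0.5 mM IPTG.
4. Load two 5 µL wells from each reaction, begin reading at once, and run for 16 hours at 29°C. Use mix alone as the blank.
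5. From the endpoints, compute (targeting − blank)/(nontargeting − blank). Compare conditions over three independent experiments with Welch's t-test, and check that the template-strand value is near one.

Systems that repress reproducibly become purification candidates, although repression does not reveal whether RNA or DNA was cut, or whether the system works in its own host. The others remain unresolved. For those, he can try more early sites or express a mature crRNA to bypass Cas6, an option whose benefit is unproven.

The reason for the timing effect is unknown, and support for both the schedule and the site preference is narrow. Once he has a working guide, he can compare the two schedules himself, giving each its own nontargeting control.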